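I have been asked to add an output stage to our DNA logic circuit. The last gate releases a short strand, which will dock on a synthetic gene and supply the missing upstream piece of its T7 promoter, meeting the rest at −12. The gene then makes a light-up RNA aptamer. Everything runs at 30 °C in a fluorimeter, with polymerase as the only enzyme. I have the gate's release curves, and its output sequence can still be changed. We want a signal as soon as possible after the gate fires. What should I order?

My first instinct is to take whatever the gate releases and draw the gene to fit. But nothing will seal that junction, so this would leave it to chance which promoter strand is nicked. At −12, a template-strand nick performs close to an intact promoter, while a non-template nick roughly doubles RNA-driven response times. Protecting the template because the polymerase reads it would give me the slow version. I need the non-template strand in one piece, even if that means redesigning the gate.

I will therefore order one non-template oligo running through an upstream docking arm, the entire promoter and the aptamer region. Its template partner will cover the aptamer region and the promoter through −12, where its 3′ end will sit. The released strand must provide the remaining template bases and pair stably with the arm. The gate has to release at least one copy per gene.

Before connecting the circuit, I will test the stage by adding activator directly. I want both nick placements, an intact promoter and activator-free controls, all encoding the same aptamer and sharing one enzyme batch. I will vary DNA up to about 100 nM and polymerase from 1 to 4 U/µL, noting onset delay and half-response time. Since the aptamer reports directly, early slopes are the comparison to make. An overnight reading could hide the difference once the dye is all bound. If the non-template nick is slower, that alone gives me no reason to blame annealing.

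Should we later add an inhibitor as a threshold, I can estimate the half-response time as lag + (free inhibitor + half the target concentration) / RNA production rate, assuming steady transcription and fast one-to-one binding.

The twofold figure rests on limited, indirect evidence, and a template nick may still cost something. My intact control will check that, and I will remeasure if we change the junction, temperature, promoter or polymerase.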